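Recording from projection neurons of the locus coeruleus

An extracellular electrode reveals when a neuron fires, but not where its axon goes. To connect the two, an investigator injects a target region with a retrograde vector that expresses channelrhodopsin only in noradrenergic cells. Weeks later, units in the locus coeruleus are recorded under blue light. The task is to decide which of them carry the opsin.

Deliver ten to twenty 1 s pulses, 15–20 s apart. Count a unit as tagged if firing consistently exceeds that in the preceding second (paired permutation test, p < 0.01) and evoked waveforms match spontaneous ones.

Latency and jitter largely reflect photocurrent size, so demanding precise spikes after brief flashes discards roughly a third to a half of light-excited cells. That safeguard against indirect excitation seems unnecessary, since these neurons appear to inhibit untransduced neighbours. Evidence is limited and varies between laboratories, so verify selective expression histologically and collision-test some slow responders.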